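Anyone who sequences RNA would assume that a spider kept for years in 95% ethanol at room temperature has nothing left to offer. Yet such specimens can yield thousands of coding sequences. Drying probably slows the decay, and the software needs only overlapping scraps to rebuild a gene.

A tuberculosis diagnostician might likewise distrust alkaline DNA extraction, since alkali parts the two strands and the sequencing preparation needs them paired. After clean-up, however, some alkaline extracts sequence about as well as conventional ones. Enough DNA survives or pairs up again, by an unknown route.

In each case, people judge by the violence of the treatment, when the measurement needs only a little of the right material to last. Now take a worm problem.

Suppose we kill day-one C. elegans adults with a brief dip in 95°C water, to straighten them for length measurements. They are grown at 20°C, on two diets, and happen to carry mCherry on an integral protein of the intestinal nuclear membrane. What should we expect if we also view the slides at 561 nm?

The hot water corresponds to the years in the jar, or to the alkali, and the anchored tag is what might last. Predict a blank slide and you would probably raise a second batch for information you already have.

The analogy only tells us to look. The rest is a particular, unexplained fact about these worms: brief heating nearly eliminates gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally stay bright and in place. So expect red nuclear rims in an unusually dark gut. Don't expect as much of soluble, peripheral membrane, nuclear interior or mitochondrial tags, or a normally shaped lumen. Use the shortest dip that clears the granules, trying up to a minute, and compare pattern and brightness with live siblings at identical settings.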